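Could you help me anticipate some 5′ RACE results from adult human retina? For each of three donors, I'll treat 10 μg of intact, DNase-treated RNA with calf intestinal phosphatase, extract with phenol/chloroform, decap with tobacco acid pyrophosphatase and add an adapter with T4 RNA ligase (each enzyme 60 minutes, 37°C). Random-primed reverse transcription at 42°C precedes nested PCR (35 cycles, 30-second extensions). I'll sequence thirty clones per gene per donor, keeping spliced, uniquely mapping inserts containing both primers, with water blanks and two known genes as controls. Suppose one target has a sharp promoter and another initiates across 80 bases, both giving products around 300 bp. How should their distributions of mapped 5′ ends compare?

The important detail is the phosphatase treatment before decapping. Broken RNAs lose their 5′ phosphates and cannot accept the adapter, whereas capped transcripts gain a ligatable phosphate only after pyrophosphatase treatment. Reverse transcripts that stop early also lack the adapter sequence and won't amplify. Your adapter junctions should therefore mostly mark real capped starts, and degradation is unlikely to make a sharp promoter look broad.

Could amplification make the broad one look sharp? Starts spread over 80 bases would give products of roughly 260–340 bp, all comfortably copied in a 30-second extension, so size bias should be modest. Ligase preferences and nested PCR can distort the relative frequencies, but with 10 μg of intact RNA and a reasonably expressed target, they are unlikely to collapse the distribution to the same single position in three donors.

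Expect the sharp promoter to put most of its thirty clones per donor at one nucleotide or within a few bases of it, with perhaps an occasional outlier. The broad promoter should give many distinct ends across much of the 80-base window, usually with several favoured positions. Donors should share the same general window, although individual minor sites will differ through sampling, and pooling the ninety clones will define its width better. Thirty clones are ample to distinguish these two patterns, while the count at any one position is only a rough measure of how often that start is used.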